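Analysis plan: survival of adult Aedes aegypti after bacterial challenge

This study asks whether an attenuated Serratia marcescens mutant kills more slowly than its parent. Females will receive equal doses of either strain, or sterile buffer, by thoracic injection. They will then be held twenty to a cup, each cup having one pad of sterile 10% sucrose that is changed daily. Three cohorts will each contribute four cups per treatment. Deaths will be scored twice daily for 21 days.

Survival will be compared directly among the three treatments, with the feeding arrangement unchanged.

A single feeder becomes a concern when it carries a dense bacterial suspension. Exposed adults then lack the clean drink that controls enjoy, and the resulting loss of life can differ by strain. Such experiments call for separate water, along with matched cups lacking it. Here the bacteria enter by needle, and every pad holds sterile sucrose, which serves as clean water for all groups alike. An additional water condition is therefore unnecessary.

We will present Kaplan-Meier curves and median survival with 95% confidence intervals wherever the median is reached. Mosquitoes alive on day 21 will be censored then, and escapees at their last observation. The primary estimate will be the hazard ratio of mutant to parent from a Cox model stratified by cohort, with a random effect for cup. We will check the proportional hazards assumption. The buffer group will show mortality from wounding and handling. A lower hazard with the mutant will be interpreted as attenuation by the injected route.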